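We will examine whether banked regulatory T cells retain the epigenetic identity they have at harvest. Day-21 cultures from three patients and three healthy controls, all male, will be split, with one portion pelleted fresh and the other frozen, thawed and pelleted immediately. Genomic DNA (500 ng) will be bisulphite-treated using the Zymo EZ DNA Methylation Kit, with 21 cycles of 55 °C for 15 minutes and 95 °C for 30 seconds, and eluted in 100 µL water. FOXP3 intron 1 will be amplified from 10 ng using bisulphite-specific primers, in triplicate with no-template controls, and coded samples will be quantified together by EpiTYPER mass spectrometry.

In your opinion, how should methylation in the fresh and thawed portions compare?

CpG methylation is a covalent mark that survives freezing, and immediate pelleting leaves no time for remodelling or outgrowth of another population. Incomplete bisulphite conversion could inflate the readings, but it would have to differ systematically between portions to distort this comparison. Both supply purified DNA at a suitable input and receive the same treatment, with repeated denaturation favouring conversion and bisulphite-specific primers favouring converted templates. Any residual error should be small and shared. Male donors also remove the methylated background from an inactive X chromosome.

Fresh and thawed portions should therefore match in both patients and controls, within assay scatter of roughly five percentage points, with low methylation wherever the cultures are predominantly stable Tregs.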